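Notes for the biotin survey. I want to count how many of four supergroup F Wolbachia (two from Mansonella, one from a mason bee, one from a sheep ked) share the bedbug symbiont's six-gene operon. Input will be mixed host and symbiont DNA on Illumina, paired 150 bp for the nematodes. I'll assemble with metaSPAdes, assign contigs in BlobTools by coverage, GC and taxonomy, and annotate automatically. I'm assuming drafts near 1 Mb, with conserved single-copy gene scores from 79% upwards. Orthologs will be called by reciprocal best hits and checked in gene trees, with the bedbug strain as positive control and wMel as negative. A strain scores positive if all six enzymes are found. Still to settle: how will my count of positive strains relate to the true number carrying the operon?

Whatever the symbiont experiences during collection, its gene content stays the same, so the question is whether roughly 6 kb of operon survives sequencing, assembly and sorting. It is read at about the same depth as the rest of the chromosome, and could vanish at an assembly gap.

A score of 79% might suggest that a fifth of each genome is missing. However, even closed Wolbachia genomes score only around 80 to 85% against broad bacterial marker sets, because they have really lost many of those genes. Drafts near 1 Mb also approach the expected size. Their breaks fall mainly at repeats such as insertion sequences, so a compact, single-copy operon will usually assemble intact even if its flanks do not. Scoring the finished bedbug and wMel genomes with the same marker set would confirm that calibration.

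The operon next has to be assigned to the right organism. It has moved horizontally and has relatives in Cardinium and Rickettsia, so an isolated contig could receive the wrong label. A copy shared with the bedbug strain should nevertheless match Wolbachia best and have the symbiont's coverage, making rejection unlikely. In the other direction, Wolbachia fragments in host chromosomes could mimic presence, but they would need to supply six recognisable enzymes and pass the coverage filter, which is less likely still.

The count will therefore most likely equal the true number of strains with a complete operon. Any error would probably be an undercount, since one broken or missed gene fails a strain. Each negative can be checked cheaply by searching the unfiltered assembly and reads with the six bedbug symbiont proteins. No matches despite good Wolbachia coverage supports real absence, while matches containing well-supported stops or frameshifts indicate a decayed operon, which should be reported separately.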